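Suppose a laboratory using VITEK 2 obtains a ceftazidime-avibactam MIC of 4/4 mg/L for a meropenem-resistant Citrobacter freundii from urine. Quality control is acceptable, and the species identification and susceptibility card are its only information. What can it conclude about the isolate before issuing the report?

An MIC reflects an enzyme's effect in one particular medium. Metallo-β-lactamases evade avibactam but need zinc, and in standard Phoenix and Micronaut-S broths some Enterobacterales producing them read susceptible. Added zinc turns most of these resistant. Susceptibility therefore cannot prove that the enzyme is absent. Should VITEK 2 share this weakness, the report could endorse an ineffective drug.

So test directly for NDM, VIM and IMP by PCR. If negative, report normally within that coverage. If positive, flag the MIC, warn the clinicians and, because genes can be broken, check whether EDTA blocks the isolate's destruction of meropenem.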